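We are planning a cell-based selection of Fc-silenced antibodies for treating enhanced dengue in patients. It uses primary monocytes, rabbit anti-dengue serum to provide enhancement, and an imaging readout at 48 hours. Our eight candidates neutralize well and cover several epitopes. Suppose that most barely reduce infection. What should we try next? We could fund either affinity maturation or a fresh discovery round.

Both options assume that a poor score belongs to the candidate, yet your assay measures one set of antibodies acting against another. In any such tug of war, the result can be reversed from either end, and only one end of yours is what patients would have.

An immunized rabbit need not target the same sites, in the same proportions, as a person recovering from dengue. You could spend the budget learning to beat rabbit antibodies while abandoning candidates that were already adequate.

There is a precedent, though a lightly supported one. In mice, Fc-silenced antibodies that fail against mouse immune serum can protect against human immune serum, probably owing partly to different competition. Whether rabbit serum misleads similarly on monocytes is something you would have to check.

So change the serum first. Get at least two convalescent human sera from primary infections with a serotype other than your assay's. Titrate each separately to its enhancement peak, preincubate with virus for 30–45 minutes, and add the unchanged candidates in twofold dilutions from 2,000 ng/mL. Run the rabbit serum and a nonbinding control alongside, and express infection relative to each serum alone. If the source matters, some failures should recover with human serum.

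Prioritize by that suppression, rather than by neutralization or avidity, and discard candidates only after testing protection in mice given those same human sera.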